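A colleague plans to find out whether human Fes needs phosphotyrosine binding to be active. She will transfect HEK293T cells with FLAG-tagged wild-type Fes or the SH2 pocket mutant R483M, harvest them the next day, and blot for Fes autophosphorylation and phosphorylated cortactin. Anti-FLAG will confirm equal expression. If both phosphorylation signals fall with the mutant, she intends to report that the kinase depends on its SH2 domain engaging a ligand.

Add a comparison of the purified enzymes with no SH2 ligand present. With nothing to bind, a mutant that has lost only binding should work as well as wild type.

The blots cannot provide that test. R483M abolishes phosphotyrosine binding, but in the isolated, unliganded SH2 domain it also shifts the amide NMR signals of G463 and E469. These residues lie on the surface through which the domain supports kinase activity. The mutation may weaken that contact, or the shifts may be a harmless response to removing a nearby charge. The cause of its low activity is unsettled, and either explanation would give her faint bands.

The revised plan should run as follows.

1. Purify wild-type Fes, R483M and E469K/E472K. The last disrupts the contact while preserving phosphopeptide affinity, so it shows whether the assay detects an interface defect.
2. Use equal amounts of enzyme with matched activation-loop phosphorylation. Otherwise, a rate difference could simply reflect how phosphorylated each preparation is.
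3. Measure initial rates on a short, unprimed peptide, which offers the SH2 domain no existing phosphotyrosine to dock on.
4. Repeat with a separate SH2-binding phosphopeptide that cannot be a substrate, to see how each enzyme responds to ligand.
5. Record ligand-free ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and R483M SH2 domains under matched conditions. Compare them residue by residue and map the differences onto the active-state interface. This locates changes beyond the pocket, although it does not measure their effect on catalysis.

If R483M matches wild type without ligand while the interface control is slow, lost binding becomes a well-supported reading of the blots. If R483M is already slow, that points to a defect independent of binding, and another pocket substitution is the first thing to try. She should run the transfections and write the conclusion once the rates are in.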